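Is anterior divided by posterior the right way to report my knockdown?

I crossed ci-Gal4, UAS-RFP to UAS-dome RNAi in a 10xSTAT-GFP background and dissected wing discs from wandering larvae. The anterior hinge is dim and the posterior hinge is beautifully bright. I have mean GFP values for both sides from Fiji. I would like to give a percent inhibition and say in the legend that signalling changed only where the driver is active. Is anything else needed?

Best answer: You need control discs, because that bright posterior is probably brighter than normal. JAK/STAT signalling limits expression of its own ligand, Upd. Cells lacking Dome make extra Upd that they cannot respond to, and it reaches posterior cells whose receptors still work. Your numerator falls while your denominator rises, which exaggerates the inhibition.

Dissect stage-matched larvae carrying the driver, the reporter and an irrelevant hairpin, and image both genotypes together. After subtracting background, report two numbers:

Anterior inhibition (%) = 100 × (1 − knockdown anterior / control anterior)

Posterior fold change = knockdown posterior / control posterior

Expect the second to exceed one, though there is no established figure for how much. Look for loss of mirror and ectopic Nubbin too, since the rise can be enough to turn prospective notum into wing. An upd in situ should show stronger anterior expression that fails to resolve into the usual hinge spots.

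If you need the effect confined to the anterior, switch to dominant-negative Dome. It may inhibit less strongly, but it holds on to the ligand.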